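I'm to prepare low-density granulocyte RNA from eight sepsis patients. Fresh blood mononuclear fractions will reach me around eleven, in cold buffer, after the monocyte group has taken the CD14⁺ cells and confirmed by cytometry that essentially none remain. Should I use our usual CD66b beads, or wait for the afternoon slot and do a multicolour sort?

With beads, I'd be naming cells from one antigen in very sick people. That goes wrong when a second population shares the antigen, gets collected and lends its properties to the first. Sepsis has just such a population: CD66b-low CD14⁺ monocytic cells can follow CD66b-high granulocytes onto the magnet, count toward purity and contribute their own transcripts.

But they have to be in the tube. They carry CD14, and the CD14⁺ cells will be gone, with their removal verified, before I start. Sorting would cost hours to exclude something already absent.

I'll use the beads on arrival, do the routine viability and CD66b purity check, and lyse straight away.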